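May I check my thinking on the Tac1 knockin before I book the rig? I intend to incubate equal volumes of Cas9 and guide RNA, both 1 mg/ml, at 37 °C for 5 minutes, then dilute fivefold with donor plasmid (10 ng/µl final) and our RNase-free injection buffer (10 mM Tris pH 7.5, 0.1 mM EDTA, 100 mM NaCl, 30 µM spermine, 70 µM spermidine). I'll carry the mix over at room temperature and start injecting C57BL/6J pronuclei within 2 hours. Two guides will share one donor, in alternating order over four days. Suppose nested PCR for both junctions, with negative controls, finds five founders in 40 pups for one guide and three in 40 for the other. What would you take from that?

Let's follow the mix from tube to pronucleus. Equal masses of Cas9, about 160 kDa, and a single guide, roughly 32 kDa, give about a fivefold molar excess of guide. Five minutes at 37 °C is enough to load the protein, and dilution leaves 100 ng/µl of each, or about 0.6 µM complex.

Could it decay during the wait? Cas9 holds its guide very tightly, far below that concentration, and loading stabilises both partners. We have RNase-free buffer, near-neutral pH and enough salt to help solubility. The trace EDTA and absence of added magnesium suppress cutting in the tube, and the zygote supplies magnesium afterwards. We would need to lose much of the activity within a few hours to matter, which is unlikely. Alternating the guides also spreads any timing effect across both.

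What about the polyamines? Spermine and spermidine can condense nucleic acids, which might deplete the mix or block needles. But that is chiefly a low-salt problem at these concentrations, and 100 mM NaCl competes strongly with tens of micromolar polyamine. We should not expect appreciable precipitation.

Then we come to genotyping. Nested PCR is sensitive enough to detect a minor mosaic contribution, and two positive junctions do not exclude tandem donor copies. With clean negative controls and primers outside the homology arms, it is still good evidence of targeting, and the usual sequencing and breeding will establish which alleles we keep.

We would conclude that both guides support knockin, at 12.5% and 7.5% of pups, or about 10% overall. We cannot rank them, because five against three is well within chance: Fisher's exact p is about 0.7, and the rough 95% intervals are 4–27% and 2–20%. Book the rig with the protocol as it stands, and take founders from either guide forward.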